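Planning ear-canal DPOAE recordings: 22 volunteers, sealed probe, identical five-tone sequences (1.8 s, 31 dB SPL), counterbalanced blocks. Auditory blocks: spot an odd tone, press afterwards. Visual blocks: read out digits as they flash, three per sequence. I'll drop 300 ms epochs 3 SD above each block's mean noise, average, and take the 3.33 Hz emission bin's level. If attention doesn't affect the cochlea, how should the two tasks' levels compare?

A sealed probe records all sound in the canal, including the wearer's bone-conducted voice, which occlusion makes louder. Emissions evoked at 31 dB SPL are tiny by comparison. Speaking also moves the canal wall and activates the middle-ear muscles.

Your visual task has people speaking three times in 1.8 seconds, while the auditory task keeps them silent until afterwards. Most visual epochs will therefore be contaminated, and a threshold based on that block's own mean and SD will rise with the noise and keep them. Averaging reduces this noise, but what remains in the emission bin still counts towards its level.

So I wouldn't expect equal levels, even with no attention effect. The visual blocks will probably read higher, with a raised noise floor, although middle-ear contraction could attenuate the true emission. Counterbalancing won't remove either effect.

Have volunteers watch the digits silently and answer by button after each sequence. Then use one rejection threshold, average equal numbers of epochs, and check that neighbouring bins match between tasks.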